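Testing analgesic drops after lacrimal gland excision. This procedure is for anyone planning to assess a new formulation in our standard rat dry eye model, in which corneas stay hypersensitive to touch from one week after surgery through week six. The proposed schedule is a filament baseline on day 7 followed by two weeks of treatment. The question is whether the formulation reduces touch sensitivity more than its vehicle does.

1. Check that hypersensitivity spans the study. Early baselines mislead when a numb phase intervenes, as experience shows it does around day 10 in guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine. Our rats stay hypersensitive across the entire treatment window, so no delay is needed.

2. Take the baseline on day 7 and randomize, because the state to be treated is already present.

3. Treat for the planned two weeks under the usual welfare monitoring, and compare masked thresholds with concurrent vehicle controls to account for drift.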